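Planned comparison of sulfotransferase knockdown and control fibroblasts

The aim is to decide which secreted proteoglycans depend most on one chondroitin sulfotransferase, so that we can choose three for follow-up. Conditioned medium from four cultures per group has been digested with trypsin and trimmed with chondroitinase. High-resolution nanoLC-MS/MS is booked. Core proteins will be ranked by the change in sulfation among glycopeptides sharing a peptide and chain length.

The ranking requires correct sulfate totals, which we will take from positive-mode MS1 precursors. HCD strips sulfates and would blur group differences, so it will serve for identification only. Gentle ionization appears to preserve most sulfates, making negative-mode reruns unnecessary for counting.

For each neutral precursor, we will subtract the peptide, 993.2809 Da and 379.1115 Da per disaccharide beyond six sugars, then divide by 79.9568. We will compare the resulting distributions between groups.

Because this approach has limited validation, we will first check that control decorin carries roughly one sulfate per GalNAc near the linker.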